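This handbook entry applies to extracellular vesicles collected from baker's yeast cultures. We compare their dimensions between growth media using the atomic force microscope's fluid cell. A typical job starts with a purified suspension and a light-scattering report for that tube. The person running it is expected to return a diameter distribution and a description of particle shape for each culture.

1. **Use mica with poly-L-lysine and glutaraldehyde by default.** EDC/NHS on a carboxyl/methyl gold monolayer looks milder, but can yield fewer, flatter vesicles of roughly half the apparent diameter. This choice matters most, because later calculations cannot restore lost material.

2. **Cleave the mica and add 100–200 µL of 0.01% (w/v) poly-L-lysine for 30 minutes.** This supplies amines. Rinse thoroughly with PBS, pH 7.2, after this and every later incubation.

3. **Add 100–200 µL of 0.2% glutaraldehyde in water for 30 minutes.** It provides the covalent link.

4. **Add about 15 µL of vesicles for 30 minutes.** Use amine-free buffer, since Tris or glycine would compete for the linker.

5. **Image under PBS within a day.** Tapping mode and a cantilever near 0.1 N/m limit deformation.

6. **Record height H and width at half height W for about 100 particles.** Remove tip broadening with D = W cos θ − 2r(1 − sin θ), where r is tip radius and θ is tip half-angle. This approximation requires rounded particles much taller than r.

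7. **Calculate (D²H)^(1/3).** This estimates the diameter in suspension by treating each particle as an ellipsoid.

8. **Plot H/D against that diameter.** A negative slope shows that larger vesicles flatten more. The mean ratio alone misleads because fragments can be round.

9. **Compare with independent sizes from the same tube.** Scattering overweights large particles, so use electron microscopy if in doubt. Sparse coverage with missing large vesicles suggests rupture or selective capture. Normal heights with excessive widths suggest aggregation.

10. **If the checks fail, try another surface and keep the closer match.** Our default rests on limited evidence that does not separate the effects of substrate, wettability and linker. Fully carboxylated or PEG-coated surfaces may behave differently.

11. **Label shapes as immobilized.** Even the default surface leaves H/D around 0.6–0.7.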